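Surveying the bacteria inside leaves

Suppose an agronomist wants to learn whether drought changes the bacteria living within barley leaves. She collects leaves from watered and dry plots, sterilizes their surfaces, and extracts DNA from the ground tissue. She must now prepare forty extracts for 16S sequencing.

General primers would mainly amplify barley organelle genes. Begin with a sequenced pilot, using chloroplast-discriminating V5–V7 primers (799F/1193R) and removing the longer mitochondrial product by size. Outcomes differ among laboratories and tissues: host reads may nearly vanish or exceed 90%, so count yours.

If they remain abundant, add host-matched blocking oligos to the first PCR, each with a 3′ C3 spacer to prevent extension. Target the rRNA genes of whichever organelles persist. A mitochondrial blocker alone can suffice in wheat leaves, whereas galls may need both organelles blocked. Resequence to confirm the gain.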